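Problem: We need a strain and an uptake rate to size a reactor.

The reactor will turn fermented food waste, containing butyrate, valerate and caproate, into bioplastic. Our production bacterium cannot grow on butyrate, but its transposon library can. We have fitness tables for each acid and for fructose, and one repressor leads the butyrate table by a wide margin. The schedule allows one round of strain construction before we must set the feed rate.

Use that round to build the leading repressor deletion, a partner deletion and the double, all in frame, and set the feed from measured consumption. Fitness is normalized log2 enrichment. When the rest of the pool is stalled, a mutant far too slow for your reactor can score spectacularly. A second repressor may still be limiting it, and deleting that one alone may do nothing.

Choose the partner from regulators with butyrate fitness over 1 and t over 4. Look for a strong score on valerate or caproate, none on fructose, and a neighboring catabolic operon that scores negatively where the regulator scores positively. Its enzymes should complement the leader's likely targets.

Grow all three strains and the parent in replicate on each acid separately. Compare lag, rate and final density, watching for losses on the longer acids. Then measure depletion of each acid in the real feed. Both tests matter, because one acid may induce the enzymes for another.

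Pairing has limited support and cannot replace missing enzymes. If a single performs equally well, size the reactor around it.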